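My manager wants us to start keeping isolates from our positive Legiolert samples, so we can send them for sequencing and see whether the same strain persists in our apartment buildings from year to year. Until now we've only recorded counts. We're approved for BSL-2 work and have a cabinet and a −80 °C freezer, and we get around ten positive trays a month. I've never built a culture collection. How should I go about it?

I'd subculture each positive tray the day you read it, freeze confirmed isolates in duplicate, and sequence in batches. Add this to your risk assessment first, and do all open work in the cabinet, since aerosols are the hazard.

1. Choose two or three positive wells per tray at random, including both sizes, because a building can carry several strains. Wipe the backing with 70% alcohol, let it dry, and pierce each well with a fresh sterile tool.
2. Streak about 10 µL onto BCYE, adding a GVPC plate to suppress other organisms. Incubate humidified at 36 °C. Expect gray-white, ground-glass colonies in three to five days, but hold plates for ten.
3. Restreak one colony per well onto BCYE with and without cysteine. L. pneumophila grows only with it. Confirm by latex agglutination, which also separates serogroup 1 from 2 to 14.
4. Suspend plenty of fresh, pure growth in sterile broth with 15 to 20% glycerol, or use commercial cryobeads. Freeze a master and a working vial at −80 °C, ideally in separate freezers. Keep passages few to limit genetic change.
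5. Give each isolate a unique number on a freezer-proof label. Log the building, outlet, date, count, well, serogroup and box position.
6. Revive a few after a month to check the process, scraping the frozen surface or removing one bead without thawing the vial.

Refrigerate the resealed, bagged trays until the isolates are frozen. If plates overgrow, you can then retry with the standard ISO 11731 acid treatment and GVPC. Three isolates per tray in duplicate will fill about nine 81-place boxes a year.

Treat each count as presumptive until its wells confirm, because other bacteria can repeatedly turn one outlet's trays positive even when positives elsewhere in the building are real. If a well yields no L. pneumophila, test its liquid by species-specific PCR. If that's negative too, test the remaining positives and recalculate from confirmed wells, or report the tray as unquantifiable.

Ask the sequencing lab whether it wants DNA or live cultures, and confirm the shipping classification. Start with two or three isolates per building per year, covering different serogroups. Request whole-genome sequencing with cgMLST or SNP comparison, because common types such as ST1 occur in unrelated buildings, so a matching sequence type alone won't demonstrate persistence.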